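In budding yeast, five hours of 5 mg/mL neomycin does not visibly remove the PIP2 probe GFP-2×PH(PLCδ1) from the plasma membrane, yet the same treatment reduces labeling when PIP2 is partly depleted. Scoring displacement only in normal cells could therefore make you discard an active compound.

The probe may outcompete neomycin for PIP2, but this isn't established in yeast. Alternatively, little neomycin may reach the lipid, and depleted cells may simply be leakier or more fragile. Either way, include cells sensitized by lowering PIP2.

First, express the probe with galactose-inducible myristoylated PI3K p110α, which converts PIP2 to PIP3. Make a matching control strain with kinase-dead p110α.

Next, grow both strains in raffinose and induce with 2% galactose for five hours in the presence of vehicle, your compound, or 5 mg/mL neomycin as a positive control.

Then score the percentage of membrane-labeled cells. The active enzyme lowers labeling by itself, so compare each treatment with vehicle in the same strain.

To check whether your compound needs this sensitization, add propidium iodide and score both strains with and without the stained, dead cells. If live control-strain cells lose labeling, skip sensitization for that compound. If only live sensitized cells respond, keep using them. If only neomycin works, confirm that your compound permits p110α induction before reporting no detectable displacement. If neomycin also fails, check induction and lysis. A drop that vanishes without dead cells points to lysis, but one that persists cannot distinguish PIP2 binding from membrane disturbance.

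Follow up without the probe by spotting cells on galactose plates. Neomycin at 2 mg/mL inhibits cells expressing soluble p110α more than kinase-dead controls. At 5 mg/mL, it inhibits cells overexpressing the phospholipase PLC1 more than empty-vector controls, which argues against an effect of PIP3 alone. Compare strains on the same medium, because neomycin is more toxic on galactose than on glucose. Include 5 µg/mL calcofluor white for p110α and 10 µg/mL Congo red for PLC1. Neither shows this selective inhibition, which argues against general wall stress.

The imaging behavior is known for neomycin at this dose and time, with this probe, in the YPH499 background. Whether it extends to other compounds or probes isn't established. Ordinary imaging still detects substantial enzymatic PIP2 depletion. It also reveals the apparently membrane-associated spots that neomycin produces in unsensitized cells with both PIP2 and phosphatidylserine probes.

If your compound leaves the probe in place in normal cells, test sensitized cells before rejecting it. If only those respond, report the result as consistent with reduced PIP2 availability, and run binding and lipid assays before calling it sequestration.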